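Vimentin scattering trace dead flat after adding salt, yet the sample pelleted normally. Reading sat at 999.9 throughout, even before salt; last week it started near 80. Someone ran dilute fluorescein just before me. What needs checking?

Check the fluorimeter settings first. A constant 999.9 means the reading is off scale, and the normal pelleting suggests your vimentin assembled fine.

Most likely, the fluorescein user left the detector voltage high or the slits wide. Close the shutter and reload last week's method, or copy the settings from that data file. Check voltage, both slits, any attenuator and both wavelengths. Without a record, start at low voltage with 2.5 nm slits and both monochromators at your usual scattering wavelength.

Then read buffer in a clean cuvette. If it still saturates, reduce the sensitivity further and check that the cuvette is seated properly, with clear faces in the light path and liquid well above the beam. If buffer reads low but unassembled vimentin reads high, look for bubbles or aggregates and spin the stock for ten minutes at top microfuge speed. Fluorescein carryover is unlikely to explain this, though a shared cuvette deserves a wash.

Aim for a starting signal near 80 again, and use an assembled sample, if you have any left, to confirm that the plateau stays on scale. The saturated trace can't be recovered, so repeat with fresh protein, recording a minute of stable baseline before adding salt.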